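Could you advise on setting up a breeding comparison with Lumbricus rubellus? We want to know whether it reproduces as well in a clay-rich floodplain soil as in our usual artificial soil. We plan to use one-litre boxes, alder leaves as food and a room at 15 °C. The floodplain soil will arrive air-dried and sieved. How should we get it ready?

Because you are changing materials, be careful about which numbers you bring along. A standard value has its original material built in, and conceals the ways a substitute differs. Cell biologists meet this when they join an enzyme to a redox sensor: its calibration shifts, possibly from strain, and the unmodified sensor's value gives wrong potentials.

Your equivalent would be rewetting to the usual 40–60% of maximum water holding capacity. That suits artificial soil, but clay keeps much of its water in very small pores. I suspect that your worms would be short of water, and the floodplain would be unfairly judged inhospitable.

Wet both soils to the same suction, about −40 hPa (pF 1.6). Use retention curves if you can get them. Otherwise, start the floodplain soil at 75% of capacity, adding water box by box without stirring, and adjust by tensiometer after two days. The target comes from Eisenia fetida, so check cocoon production in a few boxes before committing your stock.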